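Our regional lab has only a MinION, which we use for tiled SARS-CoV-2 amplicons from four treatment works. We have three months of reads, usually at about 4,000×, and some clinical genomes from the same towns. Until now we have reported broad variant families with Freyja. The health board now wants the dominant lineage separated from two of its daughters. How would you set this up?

Change what you fit, from three lineage barcodes to individual genomes selected from the whole mutation-annotated tree. Viruses in your towns carry mutations beyond their lineage definitions, and any shared with a sister or daughter can pull abundance into the wrong category. That happens on any sequencer, and it passes both coverage checks and bootstrap resampling.

Download a lineage-labeled tree covering your three months, with its inferred ancestors intact. Supply it to WEPP alongside the reads, reference and primer positions, masking bases below Phred 20. Check how much coverage survives, since masking can remove a lot of nanopore data. Once the haplotypes are fitted, sum them into each daughter and the rest of the parent, counting aliased descendants. Merge categories wherever the covered sites cannot separate their haplotypes.

A gain on real nanopore samples has not been clearly established, so test this before changing your reports. Simulate known mixtures of your clinical genomes with MinION-like errors, and compare both approaches. Avoid using lineage roots, which match the barcodes and would conceal the problem.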